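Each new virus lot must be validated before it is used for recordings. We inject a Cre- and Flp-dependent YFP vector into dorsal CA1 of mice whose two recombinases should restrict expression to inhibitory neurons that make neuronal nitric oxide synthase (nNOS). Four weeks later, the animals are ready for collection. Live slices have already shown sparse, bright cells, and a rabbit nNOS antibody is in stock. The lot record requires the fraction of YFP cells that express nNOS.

Most people would perfuse with 4% paraformaldehyde (PFA), then trim the post-fix if overlap looked poor. That concentration can conceal roughly half the positive somata, making a good lot seem leaky, so lower it too.

1. Immerse freshly dissected blocks in 1% PFA in 0.1 M phosphate buffer, pH 7.4, to keep nNOS detectable.
2. Try one, two and four hours at 4°C, as no duration is validated. Keep the briefest that holds morphology and YFP through the block.
3. Include 4% tissue in the staining run to see how much your antibody is affected.
4. Wash at once, cryoprotect, freeze and cut at 50 µm, since the soft tissue needs support.
5. Score thin confocal planes, because pyramidal cells and dendrites now stain. They are not negative controls.
6. Record each animal's fixation and 100 × double-positive somata / all YFP somata. This is a minimum, as some cells stain only in processes.
7. Before rejecting a lot, examine injected mice lacking either recombinase, which tests leak directly.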